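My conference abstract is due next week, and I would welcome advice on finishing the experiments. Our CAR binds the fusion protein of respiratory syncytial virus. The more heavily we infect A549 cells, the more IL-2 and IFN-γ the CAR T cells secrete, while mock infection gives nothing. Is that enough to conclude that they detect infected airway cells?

It is not enough, because free virions also carry fusion protein, increase with dose and may activate the CAR themselves. Omit the A549 cells and expose 50,000 T cells to purified virions, at zero and 0.5–8 infectious units per cell, for 24 hours. Include irrelevant-CAR and non-transduced cells, plus an anti-CD3/CD28 positive control. If virus draws cytokines only from your CAR, it recognises particles. Whatever the outcome, base the claim about airway cells on separate evidence, such as surface staining for fusion protein together with specific lysis.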